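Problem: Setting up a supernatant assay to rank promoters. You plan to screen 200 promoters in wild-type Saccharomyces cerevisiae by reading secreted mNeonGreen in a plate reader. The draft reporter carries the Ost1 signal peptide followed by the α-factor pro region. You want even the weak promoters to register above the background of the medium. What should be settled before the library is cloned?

Choose the leader first, starting with Ost1 joined directly to mNeonGreen. With superfolder GFP, Ost1 alone secures entry into the endoplasmic reticulum, and adding the pro region lowers secretion. A similar loss here could hide weak promoters. Rankings vary between labs and even between fluorescent proteins, so test Ost1 alone, your draft and the complete α-factor leader with one promoter at matched copy number, immunoblotting cells and medium. If yield stays low and vacuoles fluoresce, try removing Vps10 domain 1. Clone the library with whichever leader releases the most correctly processed reporter.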